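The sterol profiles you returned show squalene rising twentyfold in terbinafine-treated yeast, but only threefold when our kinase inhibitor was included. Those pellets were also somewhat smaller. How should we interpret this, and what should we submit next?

The combination may slow growth and sterol synthesis, so less squalene accumulates behind terbinafine's block at Erg1. Check normalisation first, though: smaller pellets lower per-sample values, although probably not sevenfold. If your inhibitor is cercosporamide, suspect interference: it can blunt terbinafine, possibly by inactivating it. Reduced terbinafine uptake or a specific effect on the upstream pathway is also possible.

Submit vehicle, each drug alone and the combination in biological triplicate, harvested before growth diverges (try one to two hours) and at your original endpoint. Send equal biomass, with ODs and viable counts, and request absolute squalene, lanosterol and ergosterol against an internal standard.

An early drop in squalene at matched growth suggests interference or a specific effect, while a late drop suggests slowed growth or death. If lanosterol and ergosterol recover, suspect weaker Erg1 inhibition and measure intracellular terbinafine next. Also check whether the inhibitor rescues growth at inhibitory terbinafine doses. If so, switch inhibitors (for Pkc1, the less selective staurosporine) and confirm genetically.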